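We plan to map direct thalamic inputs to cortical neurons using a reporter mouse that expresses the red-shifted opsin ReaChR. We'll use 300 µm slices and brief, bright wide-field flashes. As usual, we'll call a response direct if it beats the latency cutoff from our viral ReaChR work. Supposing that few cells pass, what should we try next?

Best answer: Your cutoff is being carried from one preparation to another. Any fixed lag in the new one can push good responses over the line, without making them less repeatable.

Reporter axons may have such a lag, probably from carrying less opsin, in which case you would be discarding real connections.

With ChR2 in striatal dopamine axons, a reporter allele can give later currents than a virus, with similarly low jitter. That may not hold for your opsin or pathway, so test it. Record an established monosynaptic target in the reporter line under the same light, and calculate mean latency and standard deviation from single sweeps. A simple lag should appear as later but tightly grouped onsets. If it does, reset the cutoff from those cells and keep your jitter criterion strict. If onsets scatter or fail, vary the light power first.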